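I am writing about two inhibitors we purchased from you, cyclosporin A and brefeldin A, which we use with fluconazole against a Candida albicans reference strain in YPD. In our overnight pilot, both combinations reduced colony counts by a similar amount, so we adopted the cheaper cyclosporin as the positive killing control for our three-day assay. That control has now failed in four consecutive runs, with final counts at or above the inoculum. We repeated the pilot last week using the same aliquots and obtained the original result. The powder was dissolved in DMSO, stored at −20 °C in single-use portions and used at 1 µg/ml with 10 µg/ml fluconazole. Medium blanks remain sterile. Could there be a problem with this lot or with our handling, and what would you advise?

Your lot and handling are very probably fine, since the same aliquots still reproduce the pilot. Most likely, cyclosporin A with fluconazole kills initially and the survivors regrow by day three. Brefeldin A with fluconazole looks similar overnight but can keep counts near the detection limit at 72 hours, so it is the better candidate for your control.

This may vary with strain and dose, so I would run both combinations in your exact three-day format, with brefeldin A at 15 µg/ml, alongside each single drug and a DMSO control, plating washed samples at 0, 24, 48 and 72 hours.

- If cyclosporin counts fall and then rebound, that is expected and does not mean the assay failed. To see whether its effect can be prolonged, include cyclosporin at 5 and 10 µg/ml, plus a tube redosed daily, keeping DMSO matched. Add the stock directly to the culture, since cyclosporin is poorly soluble in water and sticks to plastic.
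- If counts never fall, look for differences from the pilot, particularly inoculum density, vessel and aeration, and match those conditions.
- If regrowth persists at higher doses, retest the survivors in your overnight assay. Renewed killing suggests tolerance or drug loss, whereas no killing suggests selected resistance.

If brefeldin A keeps counts down at 72 hours in three independent runs, adopt it as your control, using smaller volumes to offset the cost. If neither combination holds, validate amphotericin B as a general killing control, starting at 2 to 4 µg/ml. Your remaining cyclosporin is still suitable for overnight assays.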